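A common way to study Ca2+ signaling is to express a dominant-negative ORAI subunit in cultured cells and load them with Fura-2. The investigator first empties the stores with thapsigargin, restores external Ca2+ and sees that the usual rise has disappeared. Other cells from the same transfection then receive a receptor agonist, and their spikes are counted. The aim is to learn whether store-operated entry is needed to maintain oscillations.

Completeness of block must be established in the oscillation assay itself. Spiking appears to need so little influx that an amount invisible in the add-back can keep the stores supplied. This influx is inferred rather than directly measured, and the outcome depends on the cell. With ORAI1-E106Q, carbachol oscillations may continue in HEK293 cells but largely cease in HSG salivary cells.

Choose an agonist dose that makes most controls oscillate in 2 mM Ca2+. Record control and mutant cells beside a zero-entry reference, either ORAI triple knockouts or cells in 5 µM Gd3+. Then apply 5 µM Gd3+ to the mutant cells. If this abolishes their remaining spikes, residual entry probably sustained them.

Compare spike frequency as well as the proportions of oscillating, plateau and nonresponding cells, because partial inhibition can change a plateau into a spike train. Where responses run down, recovery in 1 mM Gd3+, which also prevents extrusion, indicates intact release and reuptake.

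Continued spiking alone demonstrates neither a failed construct nor independence from ORAI.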